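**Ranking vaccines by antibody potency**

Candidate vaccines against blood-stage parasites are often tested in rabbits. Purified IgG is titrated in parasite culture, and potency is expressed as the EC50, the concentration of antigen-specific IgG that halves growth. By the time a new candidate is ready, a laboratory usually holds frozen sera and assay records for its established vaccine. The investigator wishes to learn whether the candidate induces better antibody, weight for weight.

The established vaccine must be given again. Randomize one batch of animals among candidate, comparator and negative controls, immunize them together, and calculate the geometric mean EC50 ratio from these concurrent vaccine groups.

Frozen sera cannot substitute, because cohorts vaccinated identically may differ two- to threefold in EC50, even on shared plates. Evidence for this is sparse, but stored samples permit a local check. Failure to reproduce their original values indicates drift or deterioration. If they reproduce those values yet differ from the fresh comparator, a cohort or lot effect is likely.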